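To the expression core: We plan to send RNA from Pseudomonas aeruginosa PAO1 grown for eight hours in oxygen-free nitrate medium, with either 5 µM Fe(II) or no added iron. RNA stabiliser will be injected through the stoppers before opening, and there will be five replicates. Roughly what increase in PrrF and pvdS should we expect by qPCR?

Air exposure at harvest would ordinarily worry us, but you stabilise before opening. More important is that the ingredient being removed also supports energy production. Cells that lose their power source may be unable to signal what they lack.

Here the heavy iron demand of nitrate respiration probably puts your unsupplemented arm in that position. Be prepared for very little growth and less than a twofold change, which could be misread as weak iron regulation. Even a fall in cellular iron would not show that the cells were responding.

Calprotectin, a protein that binds Fe(II), can instead allow growth in replete medium and raise both transcripts by tens of times or more. Experience varies among labs, so please send a pilot first. Keep your omission arm, and add 0, 10 or 20 µM calprotectin to cultures with 5 µM Fe(II), including 1 mM calcium throughout. For the full submission, use the smallest dose giving both PrrF induction and increasing viable counts.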